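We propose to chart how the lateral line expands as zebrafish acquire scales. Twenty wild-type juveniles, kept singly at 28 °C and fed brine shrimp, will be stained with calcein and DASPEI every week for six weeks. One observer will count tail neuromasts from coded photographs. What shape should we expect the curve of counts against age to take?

Review. It should rise, but age and number of dye baths increase together here. Whenever that is so, any effect of past staining on detection is folded into the growth curve. Missed neuromasts would flatten yours, perhaps suggesting that addition stops when scales form.

My concern comes from sticklebacks, where calcein can be repeated weekly but repeated DASPEI is reported to become unreliable. The cause is unknown, other labs' results are mixed, and zebrafish may be unaffected.

Please check by comparing restained fish with stage-matched siblings receiving their first DASPEI, throughout the six weeks. Lower counts in the restained fish would signal trouble. Until that is settled, follow scales in one cohort with calcein only, and build the neuromast curve from separate fish, each double stained once and then retired.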